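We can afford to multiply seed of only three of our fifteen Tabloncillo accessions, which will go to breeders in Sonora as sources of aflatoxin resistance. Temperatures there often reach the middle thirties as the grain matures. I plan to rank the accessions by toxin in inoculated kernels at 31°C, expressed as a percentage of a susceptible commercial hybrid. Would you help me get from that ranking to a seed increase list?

Build the list on toxin at 35°C, with 31°C run alongside. Tabloncillo is the very race in which resistance at 31°C is known to give way at a steady 35°C, with toxin rising roughly fortyfold. That knowledge covers one accession and one isolate, so your fifteen may or may not behave alike.

Add a susceptible landrace as a check, too. An accession can equal such a landrace in toxin and still fall somewhat below a susceptible hybrid, so your percentage could flatter it.

For each accession and check, prepare six 10 g flasks of intact living kernels at 25% moisture. Inoculate with a local toxigenic isolate at about 350,000 spores per gram. Keep three flasks at each temperature for five days, then analyze aflatoxin B1. Include the flasks with little sporulation, since they can be heavily contaminated.

Tell the breeders that the payoff in field performance remains unproven. Strike off accessions that rise far above their own 31°C value toward the checks, and multiply up to three that stay low at 35°C while the checks stay high.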